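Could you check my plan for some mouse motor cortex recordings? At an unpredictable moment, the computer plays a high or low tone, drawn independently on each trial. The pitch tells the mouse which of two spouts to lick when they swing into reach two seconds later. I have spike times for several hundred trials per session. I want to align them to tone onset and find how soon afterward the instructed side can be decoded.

Your alignment is appropriate. A rising decoding curve can mislead when trials are cut backward from a movement whose timing the animal chose. That selection omits similar states that led to nothing, and slow activity then creates an apparent head start. Here the computer sets both the time and the side, and you are examining what follows the tone. That selection does not occur, so use the standard analysis.

1. Count spikes in trailing bins, for example 25 milliseconds wide, relative to tone onset. Avoid smoothing that carries later spikes into earlier bins.

2. Train a classifier for instructed side at each bin and evaluate it on held-out blocks of trials.

3. Permute the side labels and repeat, using each permutation's maximum accuracy across bins to set a corrected threshold.

4. Report the first reliable crossing with its uncertainty across animals, and confirm that accuracy before the tone is at chance.

Describe the result as the time when the instruction becomes detectable in these neurons. Since pitch determines side, the information could be auditory or motor.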